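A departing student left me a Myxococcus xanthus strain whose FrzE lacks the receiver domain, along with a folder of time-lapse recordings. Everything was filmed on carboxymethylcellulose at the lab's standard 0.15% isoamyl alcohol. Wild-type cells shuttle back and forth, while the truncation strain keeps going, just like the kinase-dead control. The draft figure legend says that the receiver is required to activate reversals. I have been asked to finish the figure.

I cannot keep that legend on the strength of one saturating dose. A strain without its brake need not level off where wild type does. It can stop reversing altogether, probably from too much signal.

First I need all three strains at doses from zero to the plateau, closely spaced around 0.075%. If the truncation reverses more than wild type at the bottom and then crosses below it, the receiver is acting as an inhibitor. I will find that crossover in my own curves and avoid forcing a plateau.

Then I will delete frzZ in both the truncation and wild type. Removing an amplifier should not help a pathway that is already too weak, so a return of high-dose reversals would point to excess. Pairing the truncation with hyperactive FrzCD, without alcohol, will show whether the collapse occurs with no chance of solvent toxicity.

For rates, I will film every 15 seconds for at least 10 minutes and divide FrzS-confirmed reversals by tracked time. Even with rescue, the legend will say only that over-signaling is likely, because the mechanism is unknown.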